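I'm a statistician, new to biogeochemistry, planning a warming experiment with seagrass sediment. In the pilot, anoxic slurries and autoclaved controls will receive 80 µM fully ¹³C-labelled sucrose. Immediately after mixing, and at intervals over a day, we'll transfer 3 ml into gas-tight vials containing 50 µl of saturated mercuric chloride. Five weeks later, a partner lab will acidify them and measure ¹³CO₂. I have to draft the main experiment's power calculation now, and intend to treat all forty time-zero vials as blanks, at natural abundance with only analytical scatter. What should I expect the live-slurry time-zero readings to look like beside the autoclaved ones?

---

A time-zero vial is a blank only if the mercury stops metabolism promptly and keeps it stopped, because the label then sits with the sediment for five weeks. Brief handling should allow only a little respiration, and acidification will not turn sucrose into carbon dioxide. The larger question is whether the poison holds.

Saturated mercuric chloride is about 0.27 molar, so each vial gets roughly 13 micromoles, or 4 millimolar. That is ample for seawater. Anoxic seagrass sediment, however, commonly contains dissolved sulfide, iron sulfides and abundant organic matter, which precipitate or tightly bind mercury. Reactive sulfide can reach several to tens of micromoles per millilitre of sediment, enough to rival or exceed your dose. A dilute, sandy slurry might be adequately poisoned, but nothing you describe guarantees that, and surviving cells could ferment sucrose throughout storage.

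Would a little survival matter? With twelve carbons per molecule, you are adding 960 micromolar carbon-13. A few millimolar dissolved inorganic carbon naturally contains only a few tens of micromolar, so converting just one percent of the label would stand far above analytical scatter, unless dissolving carbonate sediment diluted it heavily. The autoclaved vials cannot reveal this failure, since their organisms were killed beforehand.

I therefore think it more likely than not that the live time-zero vials will be enriched and more variable, possibly approaching the later samples, while the autoclaved ones stay near natural abundance. I cannot predict the size. Do not pool all forty: draft the calculation with a separate live time-zero mean and variance, across a generous range, and treat it as provisional because continued activity could also flatten the time course. For the pilot, stop the reaction by promptly filtering each sample through 0.2 micrometres into the mercury vial, removing the cells and sulfide-bearing solids before storage.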